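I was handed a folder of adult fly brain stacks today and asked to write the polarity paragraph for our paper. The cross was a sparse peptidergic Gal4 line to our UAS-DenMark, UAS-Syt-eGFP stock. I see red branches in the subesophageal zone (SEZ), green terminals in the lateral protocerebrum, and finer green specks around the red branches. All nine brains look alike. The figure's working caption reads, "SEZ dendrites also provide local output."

My first impulse is to keep that caption, but this reporter can produce green SEZ staining with unrelated drivers. Nine matching brains do not help, because all nine inherited the same reporter. Nor does sparseness, if the expression needs no Gal4. The warning rests on one lab's qualitative observation, so I need to see what our stock does.

I will cross it to w1118 flies with no driver, then stain and scan those brains together with fresh experimental ones, without changing settings. A no-primary sample would miss unwanted GFP expression. I will also look through our other crosses to this stock for a recurring SEZ pattern.

Next I need membrane-labeled clones to map the branches. A speck counts only if it follows them in single planes and stands clearly beyond the variation among controls. The protocerebral terminals get the same check.

For today I will write: "Labeling suggests input in the SEZ and output in the lateral protocerebrum. SEZ puncta were not interpreted as output because the reporter can label this region aberrantly."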